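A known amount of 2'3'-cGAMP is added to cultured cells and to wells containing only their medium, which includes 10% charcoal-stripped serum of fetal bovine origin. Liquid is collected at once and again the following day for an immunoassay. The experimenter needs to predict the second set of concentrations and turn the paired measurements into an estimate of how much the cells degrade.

Suppose, for simplicity, that serum and cells remove cGAMP with first-order rate constants s and c. After time t, recovery is R = C(t)/C(0) = exp[−(s + c)t]. Without cells, it is R₀ = exp(−st). Dividing cancels the serum term, so cell-dependent loss is 1 − R/R₀.

Predicting the concentrations requires a judgment about s. Soluble ENPP1 makes it substantial in ordinary serum, and one might carry that value over because charcoal mainly adsorbs small lipophilic compounds. But preserving total protein does not ensure that a given enzyme stays active, and stripped serum can lack cGAMP hydrolysis. Start with s near zero, which puts R₀ near one. If the cells lack active ENPP1, c should also be small, leaving C(t) close to C(0).

Accordingly, dilute cell-free and ENPP1-negative samples by C(0) divided by the standard curve's midpoint. Add less diluted aliquots wherever cells might express the enzyme.

The near-zero value rests on one commercial product and supplies no exact half-life. Measure R₀ for each lot, and suspect the serum if it falls well below one.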